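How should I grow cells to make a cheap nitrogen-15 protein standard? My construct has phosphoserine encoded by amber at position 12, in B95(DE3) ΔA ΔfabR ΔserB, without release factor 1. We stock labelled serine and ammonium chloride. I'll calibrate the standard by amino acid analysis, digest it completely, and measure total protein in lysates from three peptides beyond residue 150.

People will warn that ΔserB cells starve in minimal medium, but your labelled serine solves that.

The subtler issue is that two processes can make your full-length chain, and the amount recovered won't reveal which did. In dense labelling cultures of this host, near-cognate tRNAs often replace phosphoserine with ordinary residues, spoiling samples that need the phosphate.

That may well happen to yours. To affect your answer, though, it must change what you measure. Every full-length molecule releases the same three distant peptides, whatever occupies position 12, so each counts equally as a standard.

Use the usual economy. Grow dense biomass in rich medium, wash it into labelled minimal medium with your serine, express cool, then purify and calibrate as planned.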